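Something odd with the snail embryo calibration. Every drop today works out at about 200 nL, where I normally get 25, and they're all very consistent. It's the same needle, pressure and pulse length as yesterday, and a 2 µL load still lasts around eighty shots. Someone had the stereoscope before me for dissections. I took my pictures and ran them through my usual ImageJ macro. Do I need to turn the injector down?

No, leave the injector alone. A 2 µL load lasting eighty shots works out at 25 nL each, so you're delivering your usual volume.

Almost certainly the stereoscope zoom was changed for the dissections, and your macro is still applying the old scale. Volume goes with diameter cubed, so doubling the magnification gives exactly your eightfold jump. A 25 nL drop is about 360 µm across, and the macro would be reading it as about 730 µm.

1. Before touching the zoom, photograph a stage micrometer, or a ruler if that's all you have. This gives you the true scale for today's pictures, provided nobody has moved it since.
2. Enter that scale in the macro and rerun the images. Check for a hard-coded Set Scale line, which would overwrite anything you set by hand.
3. If the zoom is where you normally have it, look for a swapped objective or a 2× auxiliary lens, then check whether the camera resolution or binning has changed.

The drops should come back at about 25 nL, and any embryos already injected today got their normal dose. Turning the injector down to satisfy the macro would leave you giving only about 3 nL.

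On a shared scope, it's worth making a micrometer picture the first image of every session.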